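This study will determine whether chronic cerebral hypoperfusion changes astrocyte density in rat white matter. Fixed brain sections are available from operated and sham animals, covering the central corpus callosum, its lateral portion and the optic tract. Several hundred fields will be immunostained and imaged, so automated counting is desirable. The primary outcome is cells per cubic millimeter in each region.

Marker selection will precede software development. S100B is convenient to segment, but in mice it can overlook approximately a third of lateral callosal GFAP-positive cells while detecting almost all at the demyelinating midline. Whether rats share this pattern must be checked directly.

Pilot sections from both surgical groups will be labeled for S100B, GFAP, SOX10 and DAPI. Within each region, SOX10-negative cells expressing either astrocyte marker will form the reference pool. We will use the marker detecting a large, comparable proportion of that pool in both groups, and describe outcomes as marker-positive densities.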